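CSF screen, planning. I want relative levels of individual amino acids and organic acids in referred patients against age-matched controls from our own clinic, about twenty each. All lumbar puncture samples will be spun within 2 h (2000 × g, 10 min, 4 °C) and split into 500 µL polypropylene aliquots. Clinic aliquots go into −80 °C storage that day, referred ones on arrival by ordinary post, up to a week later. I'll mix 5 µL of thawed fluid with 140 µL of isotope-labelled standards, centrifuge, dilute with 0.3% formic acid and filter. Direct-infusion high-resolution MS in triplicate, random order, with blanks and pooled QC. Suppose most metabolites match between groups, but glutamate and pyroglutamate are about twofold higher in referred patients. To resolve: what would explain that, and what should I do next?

Let's ask what this comparison assumes. CSF profiling was built around promptly frozen fluid, whose composition stays fixed. Our controls fit that description, but referred samples spend up to a week at ambient temperature. Spinning removes cells without stopping chemistry or soluble enzymes.

Now we compare pools. CSF contains roughly 500 µM glutamine, a few tens of µM pyroglutamate and a few µM glutamate or less. Glutamine cyclises to pyroglutamate and hydrolyses to glutamate. Converting roughly 5–10% could double the former, and under 1% could double the latter. That is plausible over days in the post, while glutamine itself would look almost unchanged. Standards added after thawing cannot correct it.

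Glutamine can also cyclise in the ion source, but similar glutamine levels and random run order should make that affect both groups alike.

Our likeliest explanation is therefore glutamine breakdown in transit, which is completely confounded with patient group. We should split fresh clinic CSF, freeze one portion immediately, and hold others at room temperature for one, three and seven days. We should also plot both metabolites against transit time. Before interpreting either as a disease marker, we need referred samples frozen at source and shipped on dry ice.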